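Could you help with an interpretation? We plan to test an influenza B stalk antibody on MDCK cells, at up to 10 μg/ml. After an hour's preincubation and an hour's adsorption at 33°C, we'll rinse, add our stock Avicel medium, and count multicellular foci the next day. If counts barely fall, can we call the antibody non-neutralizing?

You would be scoring the product of repeated infection cycles while treating only the first. Anything that works largely on later cycles can look inert in such a design.

Your antibody would be gone while the foci expand. With influenza A, this can cost a stalk antibody about tenfold in potency, probably because it can no longer reach new HA on infected cells. That rests on one antibody, and for influenza B it is only a suspicion, but you might discard something useful.

Hold off on the label, since a stalk antibody's activity against foci can come mainly from the overlay. Run triplicate titrations with antibody throughout, in the overlay only, and washed out, fixing a five-cell focus threshold beforehand. If the suspicion is right, washout should give the weakest inhibition. Judge the antibody from wells whose overlay contains it at full concentration.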